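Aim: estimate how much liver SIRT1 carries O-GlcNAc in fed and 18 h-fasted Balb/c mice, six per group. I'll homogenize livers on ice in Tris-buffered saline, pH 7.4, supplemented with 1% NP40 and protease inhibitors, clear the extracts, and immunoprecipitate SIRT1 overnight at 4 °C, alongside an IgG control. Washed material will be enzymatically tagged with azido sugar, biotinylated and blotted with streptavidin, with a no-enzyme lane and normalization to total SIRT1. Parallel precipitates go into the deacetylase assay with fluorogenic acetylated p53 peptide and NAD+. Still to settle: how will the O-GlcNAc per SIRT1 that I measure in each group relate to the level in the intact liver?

O-GlcNAc turns over continually, added by OGT and removed by O-GlcNAcase. Homogenization dilutes the UDP-GlcNAc needed for addition, but removal needs no cofactor. O-GlcNAcase works well near pH 7.4, tolerates NP40 and is unaffected by protease inhibitors, and the detergent also releases lysosomal hexosaminidases. Could the cold be enough protection? It slows these enzymes, but SIRT1 will sit in concentrated liver extract overnight, long enough for substantial loss.

The IgG and no-enzyme controls test specificity, and total SIRT1 corrects for recovery, so none would reveal missing sugar. Fed and fasted extracts need not lose the same fraction, since their enzyme activity may differ. The deacetylase assay would use similarly stripped protein, weakening any sugar-dependent difference.

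I'll add about 50 µM PUGNAc, which inhibits both enzyme types, and 1 µM Thiamet-G from homogenization through the washes. Without them, both groups will probably read below their intact-liver levels by an unknown amount, and a weak signal or absent fasting effect would be uninterpretable.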